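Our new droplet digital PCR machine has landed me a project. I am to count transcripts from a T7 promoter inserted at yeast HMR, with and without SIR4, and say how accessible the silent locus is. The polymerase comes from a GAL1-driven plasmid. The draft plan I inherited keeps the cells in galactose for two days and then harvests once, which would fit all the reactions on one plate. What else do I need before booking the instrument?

The culture schedule matters more than the counting precision. Silent chromatin holds off T7 polymerase at first, but transcripts escape as exposure continues. After two days I could be precisely measuring a few-fold difference where early protection was around a hundredfold or more. Openings during replication might explain the leak, though that is unproven.

So I'll keep galactose out of the plates and start three selective cultures per strain in 2% raffinose. I'll dilute to OD600 0.15, grow to 0.7, take a zero point, and add galactose to 2%. Pellets will be frozen after 0.5, 1, 2, 4 and 8 hours, with warm galactose medium added to keep density steady.

I'll make random-primed cDNA from total RNA, since these transcripts seem only partly polyadenylated. For each time, I'll divide reporter copies by control copies, then divide the sir4∆ value by the SIR+ value. Two hours is my provisional comparison, but a pilot must show strong mutant signal with SIR+ near baseline. I also need polymerase immunoblots and polymerase-free controls. Every ratio gets its induction time attached.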